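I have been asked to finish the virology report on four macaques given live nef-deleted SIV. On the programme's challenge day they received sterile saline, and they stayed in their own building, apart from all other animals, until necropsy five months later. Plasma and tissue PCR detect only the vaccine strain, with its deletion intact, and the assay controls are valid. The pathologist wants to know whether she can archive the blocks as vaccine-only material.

Is PCR enough after five months? I would doubt it in animals exposed to wild-type virus, which can infect and then fall below detection. In that case I would use the protein the vaccine lacks, testing lymph node T cells against challenge-only Nef peptides and staining spleen for wild-type Nef. Animals with only those traces would be listed apart from both viraemic and wholly negative ones.

These four, however, got saline and lived separately. There was never any challenge virus for them to suppress. I will accept the PCR results and tell her to label the blocks vaccine-only.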